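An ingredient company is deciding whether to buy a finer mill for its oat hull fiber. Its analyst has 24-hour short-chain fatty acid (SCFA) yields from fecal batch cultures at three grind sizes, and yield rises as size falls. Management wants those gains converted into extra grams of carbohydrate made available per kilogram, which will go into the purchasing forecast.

Each gain combines newly accessible food with any physical effect of the particles, so converting all of it probably overstates the carbohydrate released. Inert particles can modestly lift SCFA, finer ones more, even after 24 hours in 5% glucose.

Estimate that contribution first. Culture the same donors with size-matched beads at 0 to 500 mg per 2 mL, giving every tube equal glucose, because starvation hides the effect. At similar surface area, subtract the beads' fine-minus-coarse gap from the fiber's, and forecast from that approximate remainder. Findings vary between laboratories, so use only a correction you have measured.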